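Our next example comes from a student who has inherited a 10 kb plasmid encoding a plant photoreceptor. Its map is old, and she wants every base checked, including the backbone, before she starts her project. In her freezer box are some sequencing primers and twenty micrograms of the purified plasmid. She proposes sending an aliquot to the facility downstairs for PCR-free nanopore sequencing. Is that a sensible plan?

Twenty micrograms of pure plasmid is the detail to notice. She has plenty to sequence directly. With only a trace, she might need to amplify the circle, and back-to-back primers would then conceal the bases beneath them. That is when you would use PrimeSTAR GXL with inward primers spanning about 130 bp, obtaining the whole circle with internal copies of both sites. Here, no primer replaces any part of her DNA. She should send the aliquot as proposed and compare the assembled sequence with her map.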